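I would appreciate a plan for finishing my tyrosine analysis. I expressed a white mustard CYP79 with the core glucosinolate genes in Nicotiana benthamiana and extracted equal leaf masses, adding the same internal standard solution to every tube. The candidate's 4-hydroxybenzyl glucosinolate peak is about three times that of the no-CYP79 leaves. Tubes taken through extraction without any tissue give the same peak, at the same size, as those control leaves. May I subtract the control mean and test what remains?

A control peak can originate in the living leaf or enter during sample handling. When the leaf makes it, an active CYP79 can suppress it, and subtraction may erase real activity. That calls for unsubtracted reporting and a second control with an unrelated active enzyme.

Your tissue-free tubes, however, account for the whole control signal. It enters during extraction or measurement, perhaps as an impurity in the internal standard. Expression in the leaf cannot suppress something added after harvest, so subtract as usual.

1. Normalize peaks to the internal standard, and confirm that the blank stays steady through the run.
2. Calculate M − B, the candidate mean minus the no-CYP79 mean, and express it per gram of fresh weight.
3. Obtain its standard error as √(SE_M² + SE_B²) from independent plants, and compare the groups with Welch's t-test.
4. Report the difference and its confidence interval, along with both means, the extraction blank and the detection limit.

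A significant excess supports tyrosine use in this host with the pathway you supplied.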